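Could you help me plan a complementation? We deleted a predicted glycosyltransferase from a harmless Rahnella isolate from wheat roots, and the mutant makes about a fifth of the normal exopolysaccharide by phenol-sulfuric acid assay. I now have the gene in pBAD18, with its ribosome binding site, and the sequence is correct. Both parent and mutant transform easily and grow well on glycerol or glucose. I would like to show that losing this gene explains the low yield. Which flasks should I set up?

The usual plan is to add 0.2% arabinose and judge rescue from that flask. However, leakage from a multicopy plasmid may already provide enough transferase, and a surplus can push production back to mutant levels. You could reject the right gene.

Make the arabinose-free flasks a primary test, and put your construct into the parent too.

1. Give parent and mutant either empty pBAD18 or the construct, and grow all four starters without arabinose.
2. Split each into glycerol medium with zero or 0.2% arabinose, preferably adding 0.0002%, 0.002% and 0.02%. Glucose would suppress the useful leakage.
3. Follow growth, harvest at matching phases, and divide polysaccharide by cell density.
4. At each dose, calculate percent rescue as 100 × (C − M)/(W − M), where C is mutant with construct, M is mutant with vector, and W is parent with vector.

Reproducible rescue without arabinose is complementation, even if induction erases it. Wherever the construct lowers the parent's yield or slows its growth, failed rescue tells you nothing. Evidence for this effect is narrow, and your gene may need induction, so raise the dose if rescue is partial and the parent is unharmed.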